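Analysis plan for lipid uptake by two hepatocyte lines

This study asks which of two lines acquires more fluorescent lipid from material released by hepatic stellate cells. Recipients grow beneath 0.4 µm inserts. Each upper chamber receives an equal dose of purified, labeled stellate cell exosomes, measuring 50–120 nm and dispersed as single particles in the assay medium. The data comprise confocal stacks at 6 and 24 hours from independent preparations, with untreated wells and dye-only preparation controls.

The insert measurements will be analyzed as collected. A 0.4 µm membrane can cause transfer to be underestimated when donors release unknown carriers, since large microvesicles or lipid droplets may stay behind. Such experiments need unfiltered conditioned medium tested in parallel. Here, the input consists of dispersed particles already measured to be well below the pore size. There is no large carrier for the membrane to exclude, and no conditioned medium arm will be added.

Recipient cells will be outlined in each stack, and only fluorescence inside them will be counted. The mean intensity of untreated cells from the same line will be subtracted. Dye-only controls will be checked for label carried through purification independently of exosomes.

Corrected intensities will be averaged within each well and then within each preparation, which will serve as the unit of replication. The lines will be compared at each time point, paired by preparation, and differences will be reported with 95% confidence intervals. Conclusions will apply to lipid uptake from this exosome fraction at the dose supplied.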